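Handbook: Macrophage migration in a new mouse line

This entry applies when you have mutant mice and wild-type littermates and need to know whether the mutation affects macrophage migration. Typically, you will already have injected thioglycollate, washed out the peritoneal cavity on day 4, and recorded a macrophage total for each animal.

1. Withhold judgment on matching totals, because slower entry and slower exit could cancel.
2. In a fresh cohort, randomize each genotype to intraperitoneal LPS (1.25 µg) or PBS on day 4. Lavage four hours later, so the difference mainly reflects departure. Wild-type counts must clearly fall.
3. Calculate retention, LPS count divided by PBS count, using geometric means. Higher mutant retention suggests impaired exit; test the genotype-by-treatment interaction on log counts.
4. Always run a transwell with LPS-free macrophages, because it measures movement directly. Report normal migration only when both assays' confidence intervals fit preset equivalence margins.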